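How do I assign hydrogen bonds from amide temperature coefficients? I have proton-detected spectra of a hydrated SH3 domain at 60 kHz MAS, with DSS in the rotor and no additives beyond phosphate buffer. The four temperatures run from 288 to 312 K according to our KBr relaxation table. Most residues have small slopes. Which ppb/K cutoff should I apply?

Verify the kelvins before choosing a cutoff. KBr T1 can stretch a span by half despite matching the controller, making exposed amides look hydrogen-bonded. Not every lab sees this, so check yours.

Your spectra contain an independent thermometer: T ≈ 96.9(7.83 − δ) kelvin, where δ is water's shift against DSS in ppm. Also measure KBr T1 and its drift-corrected shift (−0.025 ppm/K from a known slow-spinning reference) under your experimental conditions. Those two can differ by about 10 K. Use the water scale if either confirms its span within 1–2 K. If all disagree, give coefficients on each scale.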